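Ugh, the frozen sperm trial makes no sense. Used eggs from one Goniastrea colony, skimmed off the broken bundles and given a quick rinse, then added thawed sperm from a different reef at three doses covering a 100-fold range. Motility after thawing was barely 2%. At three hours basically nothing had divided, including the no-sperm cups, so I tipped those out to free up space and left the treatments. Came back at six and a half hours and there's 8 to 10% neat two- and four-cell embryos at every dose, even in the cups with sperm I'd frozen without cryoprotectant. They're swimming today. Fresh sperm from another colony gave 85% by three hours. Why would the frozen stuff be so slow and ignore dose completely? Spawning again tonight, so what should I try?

Your embryos are most likely self-fertilised. Some Goniastrea self readily, often after a delay of hours, and a quick rinse leaves the colony's own sperm behind. That explains the flat dose response and the embryos without cryoprotectant. The frozen sperm probably did nothing, and the controls went out too early to show it.

Fresh sperm carried over on a pipette at the three-hour check could give similar timing. Egg activation without fertilisation is less likely.

Tonight, separate the bundles promptly and wash the eggs five or more times in sperm-free filtered seawater. Run triplicate cups with no sperm, thawed sperm, freeze-killed sperm and fresh sperm, plus quickly rinsed eggs with no sperm. Use dedicated pipettes and two or three mothers if possible, scoring everything at three, six and nine hours. Cleavage in quickly rinsed controls that drops with washing points to selfing. If it persists, switch mothers, and if it appears only with thawed or killed sperm, suspect activation.

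With 2% motility, the freezing needs work too. Try fresh, concentrated sperm in 10% DMSO, cooled at about 20 °C per minute. Aim for 100,000 to a million motile sperm per mL of cup water, keeping final DMSO well below 1%.

Save today's larvae and parental samples in ethanol, since genotyping can settle paternity.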